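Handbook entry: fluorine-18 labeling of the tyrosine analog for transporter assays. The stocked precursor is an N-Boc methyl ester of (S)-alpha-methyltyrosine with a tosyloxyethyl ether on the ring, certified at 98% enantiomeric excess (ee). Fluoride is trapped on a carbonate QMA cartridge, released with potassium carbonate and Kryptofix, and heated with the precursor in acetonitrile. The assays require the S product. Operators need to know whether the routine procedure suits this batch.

The ee of an amino acid ester falls during hot, basic labeling when base removes a proton from its alpha stereocenter. N-Boc methyl esters with that proton can become nearly racemic, which favors N-trityl and tert-butyl protection. This precursor has a methyl group in place of the proton. Its stereocenter cannot enolize, so use the routine procedure.

1. Keep the stocked precursor, because bulkier protection would add nothing to its configurational stability.
2. Trap the fluoride and elute with the usual carbonate and Kryptofix solution. Recovery and labeling yield can govern the choice of eluent here.
3. Dry the fluoride with acetonitrile, because water weakens it as a nucleophile.
4. Add the precursor and heat as usual. Substitution occurs on the side chain and leaves the stereocenter untouched.
5. Deprotect, purify, and confirm identity and radiochemical purity, since base can still produce other byproducts.
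6. Complete the normal chiral HPLC check, calculating ee = 100 × (S − R)/(S + R) from peak areas. Expect agreement with the precursor within measurement error.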